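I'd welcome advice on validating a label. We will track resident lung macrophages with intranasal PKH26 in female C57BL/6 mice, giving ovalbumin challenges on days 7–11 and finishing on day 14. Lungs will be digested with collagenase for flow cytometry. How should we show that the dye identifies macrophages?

You need the label to hold throughout a provoked response, and such responses can erase their own early effects. In mixed blood cultures, for example, low oxygen suppresses natural killer cells' granule release on day three, yet the difference is gone by day seven.

A day 14 check could likewise flatter your dye. With dust mite, dendritic cells acquire it briefly and can inflate resident counts, although monocytes and granulocytes remain negative. I would suspect this with ovalbumin too.

Check on day 8 and on day 11 or 12, using three or four labeled, challenged mice each time, plus saline controls and a challenged mouse without dye. Distinguish dendritic cells from macrophages by CD64 and MerTK before examining PKH26. At an early harvest, also measure alveolar and interstitial labeling separately, accepting dye in both as your baseline.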